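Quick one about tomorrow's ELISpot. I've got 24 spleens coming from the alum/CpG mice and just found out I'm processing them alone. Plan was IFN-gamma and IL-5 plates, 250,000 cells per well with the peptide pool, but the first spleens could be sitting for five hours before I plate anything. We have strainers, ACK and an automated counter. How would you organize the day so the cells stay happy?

Keep the spleens whole in cold medium on ice and work in four batches of six. They generally tolerate five hours that way, but ask for staggered harvests if possible, and spread the treatment groups across batches.

1. Today, coat the plates if needed, label tubes and print the plate map. Triplicate peptide and unstimulated wells plus one ConA well per mouse need two plates per cytokine.
2. Before the spleens arrive, block the plates with complete medium and prepare 2× stimuli, typically for 1 to 2 µg/mL of each peptide final. Match the DMSO in unstimulated wells.
3. Allow about an hour per batch. Mash through 70 µm strainers, spin at 350 × g for five minutes, lyse in 2 mL ACK for two minutes, and quench with 10 mL medium. Wash and strain again.
4. Count with a viability dye, aiming above 80%, and hold on ice at 2.5 million live cells/mL.
5. Plate after every two batches, filling one plate per cytokine. Add 100 µL stimulus, then 100 µL freshly mixed cells.
6. Incubate undisturbed, typically 18 to 24 hours for IFN-gamma and 36 to 48 for IL-5.

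If you fall behind, let the intact spleens wait rather than enlarging the batches, since overlong ACK exposure does more harm than another hour on ice.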